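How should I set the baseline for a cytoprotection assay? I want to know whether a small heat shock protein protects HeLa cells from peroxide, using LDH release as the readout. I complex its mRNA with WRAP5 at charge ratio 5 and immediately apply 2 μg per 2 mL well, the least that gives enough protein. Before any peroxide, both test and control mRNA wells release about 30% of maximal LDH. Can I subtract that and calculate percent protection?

Subtraction would leave you measuring protection in already injured cells. Fix the delivery first by changing particle age. Fresh WRAP5 complexes can be harsh, whereas those refrigerated after mixing can cause little leakage yet express well. Assemble both test and control particles on one day and store them at 4 °C for one to three months. Evidence beyond short reporters is lacking, so compare them with fresh complexes on the same plate and blot. Once background is well under 20% with adequate protein, run the peroxide experiment using batches of matched age.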